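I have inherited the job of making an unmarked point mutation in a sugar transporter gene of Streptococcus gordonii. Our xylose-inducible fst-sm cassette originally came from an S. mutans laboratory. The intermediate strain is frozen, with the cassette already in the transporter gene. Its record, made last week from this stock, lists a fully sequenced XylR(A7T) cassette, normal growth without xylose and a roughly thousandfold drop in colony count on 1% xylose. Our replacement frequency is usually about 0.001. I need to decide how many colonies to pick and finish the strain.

A hasty result would call the first colony on xylose a mutant, when about half of the survivors should still carry the cassette. The ordinary screen deals with that.

Do I need anything beyond it? Trouble with borrowed cassettes arises when performance is assumed from another species, strain, locus or repressor allele. One residue in XylR can then make the difference between good selection and none. Here, though, the sequence and plate counts come from the very stock I will transform, with the cassette at my target. Nothing is being assumed from S. mutans. I have no reason to compare variants or try another site, so I will proceed as usual.

1. I will grow the intermediate strain without xylose and prepare competent cells.

2. I will transform one portion with the fragment carrying the point mutation and take a second portion through the same handling without DNA.

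3. After the usual recovery, I will plate dilutions of both on 1% xylose. The control shows the background, and I expect roughly twice as many colonies with DNA.

4. I will size the screen from the recorded fold reduction, R = 1,000, and the replacement frequency, f = 0.001. The correct fraction is p = f/(f + 1/R) = 0.5. A 95% chance of a hit takes ln(0.05)/ln(1 − p) colonies, which rounds up to five. I will pick eight, since that fills a PCR strip and leaves some margin on f.

5. I will streak those to single colonies and patch them with and without the antibiotic to find the ones that have lost the marker.

6. I will amplify and sequence the region from the sensitive clones, then freeze a confirmed one.

7. If the mutant grows differently on the sugar, I will complement it before attributing the change to my edit.

I can start the culture tonight.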